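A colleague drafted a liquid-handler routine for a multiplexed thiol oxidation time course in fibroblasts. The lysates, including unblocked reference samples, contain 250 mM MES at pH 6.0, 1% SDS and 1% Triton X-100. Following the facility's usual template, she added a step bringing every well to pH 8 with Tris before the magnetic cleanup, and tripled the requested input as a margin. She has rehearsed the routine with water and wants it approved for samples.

Delete the Tris addition. This cleanup, SP3, works by depositing protein on carboxylate beads with ethanol, and it tolerates the original lysate well. Following the alkaline template makes exposed thiols more reactive, particularly in the references against which every time point is compared.

The tripled input is also unnecessary if it is meant to cover poor binding. Plan on at least roughly 90% capture. Neither a protein's solubility when folded nor the negative charge it shares with the beads is a useful guide, since denatured protein seems to aggregate onto them regardless. Wells containing 100 mM N-ethylmaleimide need no special treatment.

The revised routine should dispense 200 µl of sheared lysate holding 200 µg of protein, then 40 µl of 50 µg/µl beads, then 400 µl of absolute ethanol, mixing five minutes after each addition. Follow with two minutes of separation and two 80% ethanol washes.

Performance on this deck remains unverified. Have it retain pilot supernatants, assay them against matrix-matched standards, and divide their total protein by the amount loaded.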